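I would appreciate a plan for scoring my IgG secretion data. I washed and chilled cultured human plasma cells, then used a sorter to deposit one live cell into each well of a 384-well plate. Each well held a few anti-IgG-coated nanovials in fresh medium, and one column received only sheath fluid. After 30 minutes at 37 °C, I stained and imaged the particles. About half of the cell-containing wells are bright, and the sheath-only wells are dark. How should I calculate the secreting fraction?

Dismissing the bright wells as IgG borrowed from neighboring cells would throw away real secretors. That artifact occurs when many plasma cells share liquid with capture particles during bulk loading, and it calls for adding soluble anti-IgG beforehand. Each of your cells met its nanovials alone in a separate well, so you need no blocker or repeat. Set a threshold from the sheath-only wells, confirm which wells contain one cell, and divide the positives among them by their total. Report that as the fraction detectably secreting within 30 minutes.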